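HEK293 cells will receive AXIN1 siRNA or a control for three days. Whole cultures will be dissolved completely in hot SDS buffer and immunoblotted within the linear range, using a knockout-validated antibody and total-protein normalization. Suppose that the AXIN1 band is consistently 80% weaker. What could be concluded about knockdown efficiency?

The band's identity is not in doubt, given the knockout validation. These cells do carry a foreign protein that can relocate the target, which misleads whenever a measurement depends on where the target sits. Adenoviral E1B-55k can pack endogenous AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate, mimicking a giant complex. Because laboratories' observations differ and position is inconclusive, anyone counting puncta should check by co-staining, score aggregates apart, and confirm by E1B-55k depletion and in cells lacking it.

Here, however, the entire culture is dissolved. Aggregated and dispersed AXIN1 enter the same band, and the question concerns only their sum. The ordinary reading stands without further controls: report that the siRNA lowers total AXIN1 by about 80% in these cells.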